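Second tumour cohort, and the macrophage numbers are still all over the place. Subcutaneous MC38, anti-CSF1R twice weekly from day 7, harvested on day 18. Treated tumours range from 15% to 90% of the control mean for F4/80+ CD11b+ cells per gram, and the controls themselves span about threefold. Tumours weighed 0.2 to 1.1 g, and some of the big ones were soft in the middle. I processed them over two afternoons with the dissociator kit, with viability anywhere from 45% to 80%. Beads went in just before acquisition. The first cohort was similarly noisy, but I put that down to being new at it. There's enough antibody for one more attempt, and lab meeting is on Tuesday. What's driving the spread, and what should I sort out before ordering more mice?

My best bet is tumour size and necrosis, compounded by variable digestion. Dead centres add weight but few live cells, and beads added at the end cannot correct for earlier losses. With controls spanning threefold, you can't yet blame inconsistent depletion.

Before Tuesday, plot macrophages per gram against tumour weight and viability, marking treatment and processing day. Then repeat with macrophages as a percentage of live CD45+ cells. If that tightens the groups, recovery or necrosis is the main problem. Recheck the gate too, excluding Ly6C-high monocytes and Siglec-F+ eosinophils if your panel allows, as both can mask depletion. Take those plots to lab meeting.

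Before ordering mice, practise on spare tumours, splitting each into replicate digests. Aim for counts within about 20% and viability consistently above 70%. Use a weighed 100 to 200 mg of non-necrotic tissue, keep digestion time fixed, and record the fraction stained. Count straight after digestion and minimise later washes.

For the final cohort, randomise at about 50 to 100 mm³ and harvest around day 14, before the centres soften. Process in one session, or balance groups across days. Fix a slice of every tumour for F4/80 staining as an independent readout. If treated tumours still vary on sections, check dosing and injection technique, using liver macrophages to confirm each mouse responded.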